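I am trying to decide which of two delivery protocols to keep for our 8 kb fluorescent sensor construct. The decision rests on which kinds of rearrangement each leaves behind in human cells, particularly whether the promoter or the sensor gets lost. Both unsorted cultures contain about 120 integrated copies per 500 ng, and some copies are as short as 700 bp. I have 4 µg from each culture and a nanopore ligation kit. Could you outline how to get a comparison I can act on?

Your comparison depends on seeing both nearly complete and heavily deleted copies. The most useful choice is to amplify them together in four rounds of ten cycles, purifying between rounds.

One uninterrupted PCR may not yield enough for ligation. You might also calculate (1.9/1.5)^40, predict about a 10,000-fold excess of short products, and resort to fractionation. Those gains are guesses, however, and the prediction is much too pessimistic for split PCR. Long products can persist, probably because each restart replenishes reagents and clears primer artifacts.

Treat both cultures identically, with six independent reactions apiece.

First, copy 500 ng for six cycles in 50 µl using outer primers and LongAmp Taq, then purify with 1.0× beads. Add unique molecular identifiers and universal tails to both ends with two cycles of nested priming. Follow with 0.9× beads in a buffer that favors fragments over 1.5–2 kb.

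Next comes the decisive stage. Put the entire tagged product through ten cycles with universal primers, extending at 65°C for ten minutes. Purify with 1.0× beads, recover in 30 µl, and use 10 µl to start a fresh reaction. Stop after the fourth round and its cleanup. You should see multiple bands reaching 8 kb. Work out library input from fmol ≈ 1,515 × ng / mean length in bp.

After sequencing, keep reads down to your shortest target, group them by identifier pair, and reject chimeric combinations. Aim for roughly 15 reads per group. Collapse sequences of similar size above 99.5% identity, and count a structure as multiple copies only when it recurs across reactions. Then annotate promoter and sensor losses.

Base your decision on recurring types of damage. Only around one copy in ten will be recovered, identical intact copies collapse together, and a preserved size range does not guarantee true proportions. The schedule has had little validation, so use spare DNA to compare lengths by limiting dilution, which itself misses some long copies. Reserve fractionation for a demonstrated loss of long products.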